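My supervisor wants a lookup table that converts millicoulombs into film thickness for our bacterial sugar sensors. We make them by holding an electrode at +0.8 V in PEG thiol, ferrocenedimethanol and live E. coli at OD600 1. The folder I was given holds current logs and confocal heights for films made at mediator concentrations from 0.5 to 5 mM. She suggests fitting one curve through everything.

One curve would assume that every millicoulomb buys the same amount of film. With living bacteria, even this few, it doesn't. They probably intercept oxidized mediator and return it to the electrode, so under roughly 2 mM the charge climbs while hardly anything sets. I'll split the records by concentration, graph height against integrated current, and compare heights at equal charge. That will also locate our own cutoff, which may differ. The table will cover only concentrations where height clearly rises, each separately. For the rest, it will say to raise the concentration toward 5 mM before adjusting time.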